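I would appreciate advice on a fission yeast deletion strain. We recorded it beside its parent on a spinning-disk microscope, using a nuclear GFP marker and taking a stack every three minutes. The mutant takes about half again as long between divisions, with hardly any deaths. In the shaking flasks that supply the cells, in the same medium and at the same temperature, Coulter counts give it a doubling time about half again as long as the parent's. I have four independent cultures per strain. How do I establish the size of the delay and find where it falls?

A direct comparison of the two strains will serve. I would ask for more if the slowdown existed only in the recordings, because a deletion can lower tolerance of laser light, and a parent filmed alongside would not reveal that. Your flask cultures, however, are slowed by about the same factor without ever meeting the laser. The delay is already there in ordinary growth.

First, track cells from birth to separation, choosing cells born early enough that even slow ones can finish before the recording ends. Note any that do not. Next, divide each cycle into birth to nuclear division and nuclear division to cell separation, and measure cell length at division. Average each measurement within a culture. Then compare the four mutant means with the four parental means, giving each difference with a Welch confidence interval. The part of the cycle that gains the most minutes accounts for most of the delay.

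Report that the deletion strain has a longer cell cycle, and put the flask doubling times next to the single-cell measurements.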